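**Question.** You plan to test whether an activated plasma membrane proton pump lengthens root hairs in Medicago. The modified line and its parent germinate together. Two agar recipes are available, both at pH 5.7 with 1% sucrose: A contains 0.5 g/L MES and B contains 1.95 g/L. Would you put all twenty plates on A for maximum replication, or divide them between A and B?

**Model answer.** Unequal developmental age is the obvious concern, but the lines germinate together. More important is that something is continually secreted into a medium that is never renewed, where it can gather and change the secretor's behaviour. Breast cancer cells left in old medium can respond poorly to estradiol, probably because their own secretions build up.

Here the secretion is acid. Arabidopsis with activated pumps acidifies medium like A enough to shorten its hairs, yet has longer hairs than wild type on medium like B. That is only a suspicion for Medicago, but A alone could make stimulation look like inhibition.

I would therefore divide the plates, growing both genotypes on the weak buffer and on B's 10 mM MES. After imaging at one age, I would test whether the genotype difference depends on buffer. A shortfall confined to A would implicate acidified agar.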